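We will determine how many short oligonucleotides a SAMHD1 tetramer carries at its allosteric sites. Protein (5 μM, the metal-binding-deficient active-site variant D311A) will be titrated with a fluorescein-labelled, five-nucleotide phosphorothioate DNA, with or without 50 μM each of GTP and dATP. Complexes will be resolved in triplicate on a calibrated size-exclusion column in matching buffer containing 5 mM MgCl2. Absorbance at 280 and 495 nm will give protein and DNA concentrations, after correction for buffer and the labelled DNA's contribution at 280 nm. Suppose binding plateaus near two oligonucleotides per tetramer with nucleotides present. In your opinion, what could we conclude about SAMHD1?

If two turned out to be wrong despite clean controls, I would first suspect D311A, since every sample shares it. But the substitution disrupts catalytic metal binding, away from the allosteric sites, and would have to change their occupancy substantially while preserving tetramers. That seems unlikely. It also usefully prevents dATP hydrolysis, keeping the nucleotide conditions steady.

Next I would suspect DNA loss on the column. Turning four into two requires losing half, which should leave trailing 495 nm absorbance and a ratio that drifts across the peak. A stable plateau with a uniform peak would make that unlikely.

Finally, buffer subtraction misses protein-bound nucleotides, which absorb at 280 nm. I estimate roughly a 10 to 15% overestimate of protein, far short of twofold.

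I would conclude that, with GTP and dATP present, a SAMHD1 tetramer carries about two of these oligonucleotides on average. With four paired allosteric sites available, that supports a mixed-occupancy tetramer in which DNA takes some sites and nucleotides probably fill the rest. A higher ratio without nucleotides would strengthen the case for competition. The measurement alone doesn't identify which sites are occupied or whether that tetramer is catalytically active.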